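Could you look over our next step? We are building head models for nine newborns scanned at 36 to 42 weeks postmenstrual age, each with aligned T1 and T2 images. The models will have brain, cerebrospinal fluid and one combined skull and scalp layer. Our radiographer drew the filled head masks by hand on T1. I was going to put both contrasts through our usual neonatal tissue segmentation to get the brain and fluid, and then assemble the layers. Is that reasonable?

Yes, use both. The time to worry about T2 is when Betsurf is fitting a newborn's outer scalp, because the extra image can make that surface considerably less accurate than T1 alone would. Your outer boundary is already fixed by the radiographer's masks, so T2 has no way to move it. It is also useful for distinguishing neonatal brain from fluid. Run your usual segmentation, review the labels on the slices, and subtract brain and fluid from each filled head. What remains is your combined skull and scalp layer.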